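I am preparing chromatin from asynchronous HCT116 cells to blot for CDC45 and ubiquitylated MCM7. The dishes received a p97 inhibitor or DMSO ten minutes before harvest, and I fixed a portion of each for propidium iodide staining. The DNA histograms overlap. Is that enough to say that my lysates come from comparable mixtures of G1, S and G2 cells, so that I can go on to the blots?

Yes, go ahead. Matching histograms mislead when they are taken as proof of continued cycling after hours of p97 inhibition, which can stall all phases together. That calls for labelling cells with EdU beforehand and tracking their DNA content.

Your exposure lasted ten minutes. Even untreated cells barely change position in that time, and you are asking only about sample composition, which the histograms measure. Gate on single cells, report the phase fractions across replicates, load equal cell equivalents, and normalise the chromatin blots to a histone.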